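A yeast geneticist whose mutant grows normally would naturally assume that its chromosome ends suffer little damage. Yet with partly defective end protection, a minority of cells can expose long stretches of single-stranded DNA and supply most mutations. Growth reports on the majority. Whenever we measure a crowd, a very different minority can vanish.

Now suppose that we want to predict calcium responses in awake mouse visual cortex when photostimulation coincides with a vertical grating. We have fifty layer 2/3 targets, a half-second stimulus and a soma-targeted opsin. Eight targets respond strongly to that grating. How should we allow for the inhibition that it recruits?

Those eight are outnumbered, like the damaged yeast, and an ensemble average, like growth, would mostly describe the others. Apply an average discount, and we could assign the eight a suppression that they never show. Only the arithmetic carries over from yeast, so for the direction we need cortex.

In mouse barrel cortex, neurons well driven by whiskers reach roughly the sum of their light and touch responses. Untuned and oppositely tuned neurons miss it by about 0.1 ΔF/F. Nobody knows why, and vision may differ. So classify your targets on separate trials, then interleave grating, light, both and neither. Calculate sum minus combined response for each class, and discount only the classes that fall short.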